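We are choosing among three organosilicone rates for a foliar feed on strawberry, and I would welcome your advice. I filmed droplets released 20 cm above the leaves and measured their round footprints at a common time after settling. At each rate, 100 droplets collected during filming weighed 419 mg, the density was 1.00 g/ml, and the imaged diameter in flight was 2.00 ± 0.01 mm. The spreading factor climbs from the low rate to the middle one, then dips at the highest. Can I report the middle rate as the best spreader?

Yes, provided the difference is larger than your leaf-to-leaf uncertainty.

A dip at high surfactant content deserves a moment's thought, because such solutions can pick up bubbles during dispensing. The air enlarges the droplet in flight, which lowers the spreading factor even if the wetted patch has grown. The sign of this is an imaged diameter greater than the amount of liquid can explain.

Your weighings settle the matter. Each droplet has a mass of 4.19 mg and therefore holds 4.19 µl. The corresponding sphere measures (6V/π)^(1/3) = 2.00 mm across, just what your camera shows at all three rates. Your denominator is sound, and ranking by area would tell the same story.

Keep the standard analysis. Calculate β as footprint diameter over in-flight diameter, take a mean for each leaf, and report the differences between neighbouring rates with confidence intervals. If the dip holds up, treat it as real for this droplet size, height and leaf. More surfactant does not always give more coverage.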